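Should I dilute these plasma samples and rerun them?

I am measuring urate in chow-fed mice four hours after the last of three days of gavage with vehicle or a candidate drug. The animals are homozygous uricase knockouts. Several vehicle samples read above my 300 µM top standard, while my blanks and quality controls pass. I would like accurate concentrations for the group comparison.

Best answer: Yes. High readings would be surprising with brief oral oxonic acid in ICR mice, where apparently incomplete uricase inhibition can leave four-hour urate near saline levels, or around 120 µM with inosine. Week-long dosing can raise it in Kunming mice, with kidney injury, but labs differ, so inhibitor regimens need a pilot.

Your knockouts have no uricase, so high urate is expected. Dilute fresh aliquots into range, rerun them and multiply by the dilution factor. Check that two dilutions agree, then compare groups normally.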